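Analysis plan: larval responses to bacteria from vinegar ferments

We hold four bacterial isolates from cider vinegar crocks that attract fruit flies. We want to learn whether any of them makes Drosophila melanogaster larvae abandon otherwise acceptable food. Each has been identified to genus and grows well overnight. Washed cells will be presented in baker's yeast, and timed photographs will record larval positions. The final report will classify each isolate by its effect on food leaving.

The customary design puts every mixture on plain agar and calls an isolate inactive if larvae stay. That design would miss even Erwinia carotovora Ecc15, which repels rapidly on nutrient agar. Its stationary-phase cells apparently need to resume metabolism, and yeast paste does not suffice. Whether our isolates behave similarly is unknown, so substrate will be an experimental factor.

1. We will pour plain agar and Lennox LB agar, the latter containing 10 g tryptone, 5 g yeast extract, 5 g NaCl and 15 g agar per liter.
2. Overnight cells will be adjusted to OD600 200 in PBS, and 100 µL will go into 0.5 g of yeast, roughly 500 µL. Suspension OD multiplied by suspension volume and divided by yeast volume gives a nominal density of 40. A pilot spanning 5–40 will identify a reproducible dose.
3. Patches of 100 µL will stand on their assay plates for 30 minutes at room temperature, giving cells on LB access to nutrients before testing.
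4. Each plate will receive at least 40 rinsed second instars and remain dark. We will score repeatedly through 2.5 hours and add later readings for slower responses. Three independent experiments will each contain triplicate plates.
5. Controls on LB will comprise clean yeast and matched densities of heat-killed isolates, harmless E. coli and live Ecc15. Ecc15 will also be run on plain agar.

The outcome is the number off the food divided by the total on each plate. A run will be interpretable only if most larvae leave Ecc15 on LB while remaining on the negative controls. Clean yeast checks that the medium itself does not draw them away.

Staying on plain agar alone will never justify a negative classification. Nutrients do not make all bacteria repellent, and isolates that fail on both surfaces will be described as causing no avoidance at the tested doses, substrates and durations.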